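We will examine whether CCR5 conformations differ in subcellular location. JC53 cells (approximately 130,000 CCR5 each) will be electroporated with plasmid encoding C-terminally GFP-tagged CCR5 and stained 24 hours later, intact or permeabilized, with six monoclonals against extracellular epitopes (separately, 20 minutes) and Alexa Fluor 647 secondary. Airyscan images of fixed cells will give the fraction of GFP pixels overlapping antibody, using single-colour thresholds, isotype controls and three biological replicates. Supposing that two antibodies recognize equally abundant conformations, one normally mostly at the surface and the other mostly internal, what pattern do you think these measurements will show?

Antibodies cannot cross an intact plasma membrane, so staining intact cells reports surface receptor. Permeabilization also exposes the extracellular epitopes that face the lumen of endosomes and secretory compartments. GFP marks tagged receptor in all these places, so the overlap measures how much of that territory each antibody labels.

Could the tag distort the distribution? The CCR5 tail carries sorting signals, and GFP could alter recycling enough to shift the surface-to-internal ratio. To erase the contrast between antibodies, however, it would have to nearly empty one pool or relocate the conformations themselves. C-terminally tagged CCR5 still reaches the surface and internalizes, so both pools should be present. Both antibodies are also scored against the same GFP distribution, so a modest shift would change the percentages without reversing the comparison.

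The two antibodies should therefore give distinct patterns. The one recognizing the surface conformation will outline intact cells, with substantial GFP overlap at the rim, and gain little on permeabilization. The one recognizing the internal conformation will give low overlap in intact cells, perhaps only slightly above isotype, and a marked increase on permeabilization, in cytoplasmic puncta and near the nucleus. Their overlaps in permeabilized cells should be much closer, though not necessarily equal, because pixel overlap reflects the area occupied as well as abundance. The gain on permeabilization will be the clearest measure separating them.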